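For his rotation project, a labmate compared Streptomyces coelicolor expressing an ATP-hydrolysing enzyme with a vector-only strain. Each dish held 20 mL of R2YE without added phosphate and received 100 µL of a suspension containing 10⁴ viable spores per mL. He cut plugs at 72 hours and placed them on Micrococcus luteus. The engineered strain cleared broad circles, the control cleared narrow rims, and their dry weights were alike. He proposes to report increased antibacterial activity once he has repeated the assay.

His reading is sound, and he should proceed. The thing to look for in such an assay is a control that has been pushed into production by heavy seeding. At around 10⁵ spores per dish, nutrients probably run out early enough for both strains to starve, and their zones can converge even while their chemistry differs.

His volume and titre work out to 10³ spores per dish, which is the sparse inoculum one would recommend. The narrow control rims agree with that. Nothing calls for a redesign, and the matching dry weights make extra mycelium an unlikely explanation.

He should run the planned repeat from independent spore preparations, then report the diameters, their spread, and the difference between strains. He should avoid presenting a ratio of diameters as a fold increase, because diameter tracks roughly the logarithm of concentration.

The influence of seeding has not been consistent from lab to lab, so he should state his inoculum and check that the control rims stay narrow in the repeat.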